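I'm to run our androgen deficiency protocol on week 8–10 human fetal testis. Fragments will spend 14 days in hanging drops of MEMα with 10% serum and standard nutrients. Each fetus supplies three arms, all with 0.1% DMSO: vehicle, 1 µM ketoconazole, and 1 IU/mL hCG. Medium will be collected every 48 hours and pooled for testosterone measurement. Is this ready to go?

I see a stimulator and an inhibitor of one pathway on the same sheet, and extra drive can make up for a partial block. That is probably why hCG in a base medium can hide ketoconazole's effect. For this to happen, both must reach the same fragment. Here hCG goes only to the third arm, so it never touches the comparison between drug and vehicle.

These are also conditions in which unstimulated tissue makes enough testosterone to show inhibition, and I can expect a fall of around 70%. Labs' results are mixed, but the planned measurement already provides my check. I'll run the protocol as written, reading ketoconazole against vehicle for suppression and hCG against vehicle for responsiveness.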